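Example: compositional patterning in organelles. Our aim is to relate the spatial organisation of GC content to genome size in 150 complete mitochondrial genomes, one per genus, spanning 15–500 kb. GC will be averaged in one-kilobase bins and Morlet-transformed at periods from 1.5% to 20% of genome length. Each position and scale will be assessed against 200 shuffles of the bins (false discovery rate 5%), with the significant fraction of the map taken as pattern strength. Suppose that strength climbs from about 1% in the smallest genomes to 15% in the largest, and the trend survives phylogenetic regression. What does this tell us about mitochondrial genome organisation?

If this trend misled you despite both controls, the likely cause would be unequal ability to detect pattern. Shuffles control false positives within each genome, and phylogenetic regression handles ancestry, but neither equalises sensitivity.

That leads back to combining fixed bins with relative periods. A 15 kb genome gives fifteen values, examined at periods of 0.225–3 kb. Nothing below 2 kb can be resolved, so most of that map is uninformative and the remainder has very little power. A 500 kb genome gives 500 values at periods of 7.5–100 kb, all resolvable, with many bins supporting each coefficient. Your full range only clears the sampling limit above about 133 kb. This bias is built in and could readily produce a rise from 1% to 15% among equally patterned genomes.

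As it stands, the trend therefore doesn't show that larger mitochondrial genomes are more organised, and detection power is the likeliest explanation. Reanalyse with equal bin counts, say 300, sampling the same number of bases per bin, about 50, so that noise is matched too. Then plant identical relative patterns in simulated genomes of every size and run both pipelines. Only a trend exceeding what those simulations produce would deserve a biological reading.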